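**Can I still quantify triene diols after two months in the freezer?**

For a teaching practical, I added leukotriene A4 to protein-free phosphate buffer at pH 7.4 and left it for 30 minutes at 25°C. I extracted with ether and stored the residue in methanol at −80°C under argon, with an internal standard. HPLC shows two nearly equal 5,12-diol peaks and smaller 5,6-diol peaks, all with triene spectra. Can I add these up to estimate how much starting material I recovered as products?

Most people would integrate the diol peaks and add them up, and that is right for your sample.

The sum falls short when an epoxide is still intact on reaching the storage vial. This apparently happens with the 15,16-epoxytriene made from α-linolenic acid, some of which can last through 30 minutes near neutral pH and an ether extraction. Methanol gradually converts the survivor into two 9-methoxy-16-hydroxy isomers in equal amounts, and these have to be counted along with the diols.

You, however, used leukotriene A4 itself in protein-free buffer. It hydrolyzes within seconds under those conditions, and you had no albumin to stabilize it. After half an hour, none was left to react with methanol. You stored ordinary dihydroxy acids, for which methanol is a suitable solvent.

Match the peaks to authentic standards, convert their areas to amounts using your internal standard and the appropriate response factors, and sum the 5,12- and 5,6-diols. Divide that molar total by the amount of leukotriene A4 you added to get your recovery.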